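Whatever is weakly held can be moved by liquid, leaving us to measure a specimen different from the one we prepared.

Consider a patch of swelling microneedles that carries a drug from a liquid reservoir into skin. Under a loose weight, the patch can lift out. Its needles then get no water from the skin and deliver nothing, so the drug appears unable to penetrate.

Consider also intestinal glands grown in a dish. They can detach in buffer lacking magnesium, probably because their anchoring proteins require it, even though a gut cell line tolerates the same buffer. Both procedures rely on a grip that is easily taken for granted.

Now try this exercise.

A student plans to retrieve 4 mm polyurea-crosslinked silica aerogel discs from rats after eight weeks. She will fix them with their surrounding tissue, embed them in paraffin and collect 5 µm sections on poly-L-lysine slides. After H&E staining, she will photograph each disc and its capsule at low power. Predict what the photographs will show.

The solution starts from noticing that two unlike materials must cling to one surface through successive baths, where the more weakly held may be lost. Tissue, like the tolerant cell line, is no guide to its neighbour. The aerogel, like the patch, can come away unnoticed. She should expect a capsule around a disc-shaped gap, perhaps with remnants, falsely suggesting resorption.

Which coatings fail has to be learned from experience. This aerogel survives processing and microtomy, but poly-L-lysine, silane and Superfrost slides readily release it early in staining. Poor contact is a possible, untested explanation. She should use egg albumin-coated glass, which retains it through H&E and coverslipping, and confirm this with a trial section and an unimplanted control. Material absent before dewaxing points to cutting or transfer, while material that disappears between then and coverslipping indicates failed adhesion.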